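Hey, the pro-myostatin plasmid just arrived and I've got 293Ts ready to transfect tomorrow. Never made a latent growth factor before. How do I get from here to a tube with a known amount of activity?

You'll need to collect the secreted protein, activate it, and measure it against mature myostatin in a reporter assay. Check the construct's tag first, since that determines purification.

1. Transfect a 10 cm dish at 70 to 80% confluence with 10 µg DNA and 30 µg PEI. Make about a quarter of the DNA furin plasmid if available, since 293Ts process myostatin incompletely. Include an empty-vector dish and process it identically.
2. Switch to serum-free medium the next morning and collect 48 to 72 hours later. Spin, filter and concentrate about tenfold at a 10 kDa cutoff.
3. Run a reducing blot. Precursor runs near 50 kDa, prodomain near 37 and mature myostatin near 12.5. Mostly precursor means you need more furin.
4. Activate an aliquot with HCl at pH 2 to 3 for an hour, then neutralize with NaOH and HEPES. Heating at 80°C for five minutes is quicker, while BMP1 or TLL2 cleavage is more physiological and gives an acid-free check.
5. Apply serial dilutions overnight to CAGA-luciferase 293 cells, alongside recombinant myostatin at 0.1 to 100 ng/mL. Include unactivated sample and activated empty-vector medium, since acid can produce background, possibly from endogenous TGFβ. Run each with and without 100 nM GASP1, which selectively blocks myostatin and GDF11. It should silence the standard and bring your sample down to about the empty-vector level.
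6. Calculate ng/mL equivalents from dilutions that parallel the standard, then subtract the equivalents left with GASP1 so you count only what it blocks. If background dominates, purify further.

Store it latent at −80°C in low-binding tubes, and assign the activity from a thawed aliquot. If you need pure protein, scale up and affinity purify before activating.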